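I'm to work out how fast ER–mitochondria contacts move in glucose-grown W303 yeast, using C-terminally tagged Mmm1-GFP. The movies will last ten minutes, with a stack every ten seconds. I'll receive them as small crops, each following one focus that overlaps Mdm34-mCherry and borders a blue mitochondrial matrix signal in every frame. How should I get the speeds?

I'd be following one protein and calling it a whole structure. That goes wrong when the label alone decides what gets included, since anything else it marks slips in. With tagged Mmm1, about a quarter of cells have foci away from mitochondria and partner subunits, and their motion would contaminate my average.

But Mmm1 isn't deciding alone here. Every focus I receive will have a second subunit and a mitochondrion with it throughout, which is exactly what the strays lack. There's nothing left to filter.

I'll do ordinary spot tracking in the GFP channel, convert positions back to full-field coordinates, and calculate displacement over time, keeping all the crops.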